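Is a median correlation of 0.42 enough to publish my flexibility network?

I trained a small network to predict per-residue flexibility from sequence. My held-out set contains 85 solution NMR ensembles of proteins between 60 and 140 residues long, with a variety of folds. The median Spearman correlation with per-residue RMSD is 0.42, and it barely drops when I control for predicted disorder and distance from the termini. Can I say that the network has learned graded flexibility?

You cannot say that yet, because a plain loop detector could pass both controls. Even in ordered regions far from the ends, loops tend to vary more than helices and strands.

Make your deciding test a contest with such a detector. Convert PSIPRED calls to helix = 1, strand = 2 and coil = 3. Avoid assignments from the structures, which your network never sees. Get reference RMSDs by fitting sliding ten-residue windows and averaging over the windows covering each residue. Then calculate d = ρ(network) − ρ(rule) for every protein, using average ranks for ties. Publish both median correlations, the median d and a Wilcoxon signed-rank p-value. A higher median alone will not do, and even established predictors can fail this test.

For scale, run CABSflex on one model per protein and score it identically. Expect only about 0.7 even with the structure known. That guide rests on limited evidence, so your own run is the check. Also give the fractions of proteins reaching 0.6 (very good) and 0.7 (excellent).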